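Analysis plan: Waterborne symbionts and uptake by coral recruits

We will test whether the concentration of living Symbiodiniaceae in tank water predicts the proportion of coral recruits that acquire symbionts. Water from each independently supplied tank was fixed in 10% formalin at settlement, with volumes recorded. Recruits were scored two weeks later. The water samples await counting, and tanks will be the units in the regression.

The predictor will be dye-excluding cell density, because intact cells may have been dead. Symbiodiniaceae fixed alive reportedly remain golden-brown in trypan blue, while previously dead cells stain. We will therefore stain fixed aliquots at 0.16% for five minutes, make eight hemocytometer counts, and multiply the brown concentration by the total fixative and stain dilution, retaining zeros. As validation is sparse, healthy, heat-killed and mixed controls will undergo matching fixation, storage and staining. Intact-cell density, labeled as such, will be substituted only if these controls do not separate.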